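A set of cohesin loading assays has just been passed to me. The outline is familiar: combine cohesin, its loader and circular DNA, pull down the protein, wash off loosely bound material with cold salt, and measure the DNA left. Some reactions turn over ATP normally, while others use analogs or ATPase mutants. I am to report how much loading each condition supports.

Wherever hydrolysis is blocked, I risk counting DNA trapped between cohesin and loader before ring entry. It resists cold washing and escapes when linearized, exactly like the finished product.

To clear it, I will give half of every washed sample 60 minutes at 32°C in nucleotide-free 500–750 mM NaCl, keeping the rest chilled for comparison. After rewashing, warm-retained DNA over input, adjusted for the split and background, measures completed loading. This rests on fission yeast work, so I will check by time course that our ATP signal holds while the analog signal fades.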